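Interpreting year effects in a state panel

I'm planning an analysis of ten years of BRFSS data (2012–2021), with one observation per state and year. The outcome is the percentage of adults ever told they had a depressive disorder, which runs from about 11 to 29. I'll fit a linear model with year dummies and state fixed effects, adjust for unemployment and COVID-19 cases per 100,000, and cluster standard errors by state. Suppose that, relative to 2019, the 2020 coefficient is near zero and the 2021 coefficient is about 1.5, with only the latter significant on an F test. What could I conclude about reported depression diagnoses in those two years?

The natural reading is that, after adjustment, reported lifetime depression diagnosis showed no detectable change from 2019 in 2020 and was about 1.5 percentage points higher in 2021.

With prevalence running from 11 to 29, you might wonder whether modelling raw percentages distorts this, since the model assumes that every state shifts by the same number of points. If the change were really proportional, 1.5 points on a baseline near 20 would be roughly 7.5%, or about 0.8 points in the lowest states and 2.2 in the highest. Those shifts all point the same way, and the coefficient approximates their average. Scale could matter when comparing changes between groups with different baselines, but you are comparing essentially the same states across years. A log scale is very unlikely to erase the rise or reveal one in 2020.

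The reading therefore holds. Holding unemployment and COVID-19 case rates constant, the share of adults reporting ever being diagnosed was about level in 2020, within its confidence interval, and about 1.5 points higher in 2021.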